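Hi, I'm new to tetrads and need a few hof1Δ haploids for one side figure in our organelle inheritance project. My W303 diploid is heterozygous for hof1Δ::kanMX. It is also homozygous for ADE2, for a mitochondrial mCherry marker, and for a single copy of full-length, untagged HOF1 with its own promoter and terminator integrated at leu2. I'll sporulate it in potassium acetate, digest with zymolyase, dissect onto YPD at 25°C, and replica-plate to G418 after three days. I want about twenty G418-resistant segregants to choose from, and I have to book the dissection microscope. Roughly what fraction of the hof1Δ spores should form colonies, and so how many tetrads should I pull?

The usual reason to expect poor recovery of hof1Δ spores is that they must germinate and divide without Hof1, which helps coordinate cytokinesis. That defect can be serious, and it varies with temperature and strain background. Any estimate based on it assumes, though, that the spore inheriting the deletion has no other source of the protein.

Your spores do have one. The HOF1 copy at leu2 is on both homologues, so every spore receives it, however the deletion segregates. Could it fail to complement? It is full length and untagged, with its own promoter and terminator, so there is little reason to expect faulty function or timing. A different chromosomal position might shift expression modestly, and the kanamycin-sensitive sisters will carry two copies, but neither should noticeably affect colony formation. The mitochondrial marker and ADE2 are shared by all four spores and won't bias recovery.

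That leaves ordinary W303 viability, around 90% or better, with some extra losses while you learn to use the needle. Three days at 25°C should give colonies you can replica-plate, and kanMX will segregate two to two. Each tetrad should therefore yield about 1.8 resistant colonies, so twelve would just cover your target. Fifteen would give about 27, or 24 if handling lowers survival to 80%.

The same reasoning matters for your figure. G418 resistance will identify the deletion at the native locus, but those cells will still make Hof1, and no segregant from this diploid can be a true null.

Book one session and pull fifteen tetrads. I am confident that the hof1Δ spores will form colonies at essentially the wild-type rate, roughly 90%, giving you about 25 resistant segregants. All will carry functional HOF1 at leu2, so label them as complemented strains, because they cannot show a Hof1 loss phenotype in your figure.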